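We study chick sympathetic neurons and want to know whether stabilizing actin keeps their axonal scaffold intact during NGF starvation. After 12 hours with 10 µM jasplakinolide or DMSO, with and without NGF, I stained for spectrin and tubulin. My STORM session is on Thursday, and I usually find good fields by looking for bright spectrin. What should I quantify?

Find your fields using tubulin instead. In mouse sensory axons, that dose leaves most spectrin ordered but some stretches bare, and hunting for brightness would hide them. Starvation alone disorganizes spectrin without reducing its extent.

Quantify both the fraction of tubulin centerline bearing spectrin in widefield and the STORM autocorrelation amplitude (190 nm peak minus 95 nm trough). Call the scaffold intact only if both match healthy controls. Favor distal axons, since proximal ones can look irregular even when healthy. Neither effect is established in your neurons, so check drug and position effects in NGF-fed dishes.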